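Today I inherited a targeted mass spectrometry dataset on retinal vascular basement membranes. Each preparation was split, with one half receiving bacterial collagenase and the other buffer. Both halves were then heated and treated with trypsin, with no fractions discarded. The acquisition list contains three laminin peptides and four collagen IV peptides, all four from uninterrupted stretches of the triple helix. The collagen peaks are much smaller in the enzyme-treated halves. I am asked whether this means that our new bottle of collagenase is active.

My first thought is yes, but I should consider when falling collagen signal is the wrong expectation. In an untargeted profile of the entire digest, collagen IV remains one of the largest contributors even after collagenase. Its surviving NC1 domains probably account for that, and a protein total that included them would be a poor test of enzyme activity.

This acquisition list measures only helical collagen peptides. NC1 peptides may fill the vial, but they cannot contribute to these peaks. Cutting within a monitored peptide removes its signal, so I can read the decrease in the normal way.

I will verify retention times and fragment ion patterns, then divide each peptide's treated area by its area in the matching buffer control. I will also make sure that the laminin peptides have not fallen in parallel, which would suggest sample loss or a poor injection. If the decrease is selective and consistent across preparations, I will report that the bottle is active. My conclusion will concern cleavage of the monitored helical regions.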